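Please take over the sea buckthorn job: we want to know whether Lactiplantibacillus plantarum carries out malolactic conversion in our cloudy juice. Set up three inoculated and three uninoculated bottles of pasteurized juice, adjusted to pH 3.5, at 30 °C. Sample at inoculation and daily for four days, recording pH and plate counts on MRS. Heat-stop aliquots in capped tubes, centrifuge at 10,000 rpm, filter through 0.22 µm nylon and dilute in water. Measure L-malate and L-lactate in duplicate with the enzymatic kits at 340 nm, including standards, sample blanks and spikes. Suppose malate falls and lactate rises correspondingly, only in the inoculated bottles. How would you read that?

Malolactic conversion turns one L-malate into one L-lactate and carbon dioxide, so we should compare the changes in moles. By mass, we expect roughly two grams of lactate for every three grams of malate lost.

The kits are routine in wine and ordinary juices, and they need a clear sample that lets their enzymes work. Sea buckthorn brings pulp oil, carotenoids, phenolics and abundant ascorbate. Could those fool us? Centrifugation and filtration remove most scattering material, sample blanks subtract remaining colour, and spikes reveal inhibition. The juice is also so rich in malate that we will dilute it heavily, roughly a hundredfold. Ascorbate would be troublesome in a dye-based redox assay, but we are reading NADH directly at 340 nm. Nylon may bind phenolics, yet is unlikely to retain much of these abundant acids.

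Next we can ask whether the lactate came from sugar. L. plantarum can make both lactate isomers that way, so our kit will not capture total lactate. However, sugar fermentation alone would not explain malate disappearing in step with L-lactate appearing. Surviving microbes, juice enzymes or precipitation should also affect the uninoculated bottles, and capped heat-stopping limits both evaporation and further metabolism.

The native acidity could inhibit the bacteria, but we have adjusted to pH 3.5, where this species can generally convert malate. Flat plate counts would not undermine the result, since cells can do this without growing. Nor would a small pH change, given the juice's buffering.

I would run the experiment as planned and read matching molar changes, confined to inoculated bottles, as strong evidence that L. plantarum carries out malolactic conversion in this pasteurized juice at pH 3.5 and 30 °C. A minor contribution from sugar remains possible, but I am quite confident that the risk of it overturning that reading is low.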